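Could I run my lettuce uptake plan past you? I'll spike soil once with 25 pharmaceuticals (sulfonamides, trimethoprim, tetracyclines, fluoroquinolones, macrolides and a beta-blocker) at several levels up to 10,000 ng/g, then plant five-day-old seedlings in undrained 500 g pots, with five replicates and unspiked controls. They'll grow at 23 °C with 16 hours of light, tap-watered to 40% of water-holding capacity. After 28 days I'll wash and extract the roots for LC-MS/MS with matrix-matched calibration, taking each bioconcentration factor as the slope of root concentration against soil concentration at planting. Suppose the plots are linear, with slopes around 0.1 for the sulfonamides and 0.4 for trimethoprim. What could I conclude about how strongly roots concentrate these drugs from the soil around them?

I notice that the roots are measured on day 28 but compared with soil on day zero. That works if exposure stays steady, and the comparison between drugs survives if they all disappear equally fast. Neither is likely. Undrained pots prevent leaching, but warm, moist soil still supports degradation and formation of bound residues. Extractable sulfonamides often decline with half-lives of days to a few weeks, while trimethoprim tends to persist longer.

Could that produce a fourfold gap? As a rough illustration, a five-day half-life gives an average concentration over 28 days of about a quarter of the starting value, turning a slope of 0.1 into 0.4. A 60-day half-life for trimethoprim would move 0.4 only to about 0.47. Different persistence could therefore explain much or all of the difference.

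Linear plots don't reassure me, because first-order loss removes the same fraction at every spike level, changing the slope while keeping the line straight. Matrix-matched calibration corrects instrument response, so it cannot help with this either.

I would conclude only that day-28 roots contain about four times as much trimethoprim as sulfonamide per unit initially added. The slopes probably understate concentration from the surrounding soil, especially for sulfonamides, and don't establish that roots take up trimethoprim more strongly. Sample soil from parallel planted pots at about days 0, 3, 7, 14 and 28, at low and high spikes since the antibiotics may slow their own breakdown, and use each drug's time-weighted average. Using only the final soil concentration would tend to overestimate the factors.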